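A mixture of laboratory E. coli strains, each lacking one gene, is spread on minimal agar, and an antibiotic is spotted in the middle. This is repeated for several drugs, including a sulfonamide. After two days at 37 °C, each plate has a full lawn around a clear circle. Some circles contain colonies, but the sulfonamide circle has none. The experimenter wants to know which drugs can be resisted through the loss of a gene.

Score the sulfonamide at seven days, beside equally aged parent-only plates, and call it inconclusive until then. The reason follows from how colonies form. Visibility takes roughly twenty doublings, so the wait is about twenty times the local doubling time. Lawn cells meet little drug and finish early. Sulfonamide-resistant cells inside the circle can remain partly inhibited, and each extra hour per doubling adds nearly a day. Thus 48 hours, usually enough for other drug classes, can miss them entirely. The minimum wait is unknown, so photograph daily to see when the excess over controls levels off.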